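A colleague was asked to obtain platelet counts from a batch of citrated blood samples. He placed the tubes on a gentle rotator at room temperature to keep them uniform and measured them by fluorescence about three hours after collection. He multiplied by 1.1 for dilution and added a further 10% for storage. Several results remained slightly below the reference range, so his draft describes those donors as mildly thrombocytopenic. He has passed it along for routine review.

The conclusion should be withdrawn pending fresh counts, because the storage allowance overlooks the rotator. An allowance of 10–20% suits citrate left standing for three hours. Continuous turning encourages clumping and brings the expected loss to about 30%, roughly twice as much, even with fluorescence counting.

He should keep the dilution factor, remove his added 10%, and calculate the approximate fresh count as raw count × 1.1 / 0.70. With a lower limit of 150 × 10⁹/L, dilution-corrected results above about 105 then give estimates within range. His borderline donors are therefore probably normal.

The revised report should give the measured values, the handling and clearly labeled estimates. A typical loss cannot classify an individual with certainty, and it may not transfer to different equipment, so those donors need a new sample analyzed without delay.

For the next batch, I recommend EDTA, whose counts are almost unaffected by rotation, except for donors known to clump in it. Their blood can wait upright and unagitated in magnesium sulfate. Putting those tubes on the rotator would produce much the same loss as he had with citrate.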